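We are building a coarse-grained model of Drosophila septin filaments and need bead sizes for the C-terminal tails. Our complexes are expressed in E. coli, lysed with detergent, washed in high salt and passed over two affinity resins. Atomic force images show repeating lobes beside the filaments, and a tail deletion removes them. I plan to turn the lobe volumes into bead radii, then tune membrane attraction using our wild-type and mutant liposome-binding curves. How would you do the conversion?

Assay both preparations for lipid before using either dataset to set parameters. Septins can apparently bring bacterial lipid through this kind of purification. Lipid held by the tails would repeat along the filament and be lost in your deletion, just as the tails would. You could end up modeling cargo as protein.

1. Calculate the expected tail volume at about 1.2 nm³ per kDa. Compare it with lobes imaged without added lipid, allowing for tip broadening. Note any that fuse or flatten into patches about 4–5 nm high.
2. Whatever the images suggest, extract both batches and plain buffer with chloroform and methanol. Check by thin-layer chromatography or mass spectrometry for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin. Include your lysis detergent, another possible source of lobes. This step matters most, because the case for septin carryover so far rests on imaging and deletions.
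3. Determine r, the moles of phospholipid per mole of complex, from phosphorus in the washed organic fraction. Whole-sample phosphate would count bound GTP and GDP. Use a lipid spike for recovery and a standard series for the detection limit.
4. Where lipid turns up, rinse the immobilized, still-tagged complex with CHAPS. Clear the detergent, then confirm that r has fallen and the complex remains whole.
5. Repeat the imaging. If the lobes go away and added lipid restores them, exclude those volumes from your model. If sensitive assays find nothing and the lobes are stable and tail-sized, convert them using radius = (3V/4π)^(1/3), where V is the corrected volume per bead.
6. Fit membrane attraction only to curves from batches with low, comparable r, preferably fewer lipids than binding sites. Measure binding before and after cleanup. Lipid already on the wild type might conceal part of the mutant's defect, although this has not been tested.

Meanwhile, you can build the model with provisional radii calculated from tail mass.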